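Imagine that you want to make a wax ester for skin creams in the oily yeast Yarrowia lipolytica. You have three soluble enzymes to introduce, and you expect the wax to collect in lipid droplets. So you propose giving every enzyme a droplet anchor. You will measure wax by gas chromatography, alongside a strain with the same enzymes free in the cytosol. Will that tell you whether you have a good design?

It will tell you whether you have improved on the free enzymes, but you could win that contest severalfold and still be giving away most of your wax. In baker's yeast with enlarged droplets, making prodeoxyviolacein, several anchored enzymes can deliver under half of what the best one delivers when it is anchored alone. The likely explanation is limited room on the droplet, though overloaded insertion or trafficking could do it too. Labs get different outcomes, and with yeast sterols a combination can equal or slightly exceed a single fusion. For Yarrowia, then, you have a reason to check.

So how do you proceed? Ask which enzyme takes the greasiest substrate. Usually it's the final one, and that is your first fusion. Take the hydrophobic hairpin of Erg1 or Tgl1 and remove one arm to give the anchor a direction. Leave the hinge, with its proline and positive charges, or it won't anchor. Join it to whichever end the enzyme tolerates.

Point that enzyme inward. In baker's yeast, this can be worth about a factor of two over pointing it outward. Next, try the other enzymes, one per strain, since some gain from anchoring and some suffer. Any with a water-soluble substrate should face the cytosol, because turning it inward can stop production altogether.

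Now look under the microscope, and make sure these borrowed anchors reach droplets in your host. Lyse some cells gently, add proteinase K and run a blot. Inward cargo should survive, and outward cargo should disappear.

Then comes the step that matters most. Grow three cultures each of the parent, your best single fusion and your combination, keeping promoters and gene copies the same. Should the combination lose, blot the key enzyme in both anchored strains to see whether its level dropped. You go forward with one anchor, and you accept more only when they give you more wax.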